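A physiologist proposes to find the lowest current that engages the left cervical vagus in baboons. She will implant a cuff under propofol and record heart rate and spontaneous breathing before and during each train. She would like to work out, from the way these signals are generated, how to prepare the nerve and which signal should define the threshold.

Begin with the electrode, which can stimulate any nerve it surrounds. Vagal output slows the heart and sympathetic activity speeds it, so the recorded change is a net effect. A flat trace could mean little drive or opposing drives. It follows that the cuff's contents must be settled by dissection.

In the rhesus left neck, the sympathetic trunk usually adjoins the vagus and sometimes merges with it. Enclosing presumed sympathetic tissue seems able to raise heart rate, on sparse evidence. She should therefore free about 3 cm, trace and separate the trunk, and cuff with it outside. Opening a shared sheath risks fiber injury, so she should do that only for merged nerves.

Next comes the signal. With the trunk excluded, rhesus under propofol breathe about half as fast above roughly 1 mA, while heart rate scarcely moves. That anatomy and response are not established in baboons, so she should measure both signals, stepping up 30-second trains within 0.2–2 mA. She should inspect, reseat and retest after any cardiac acceleration, and take the current at which breathing slows as her threshold.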